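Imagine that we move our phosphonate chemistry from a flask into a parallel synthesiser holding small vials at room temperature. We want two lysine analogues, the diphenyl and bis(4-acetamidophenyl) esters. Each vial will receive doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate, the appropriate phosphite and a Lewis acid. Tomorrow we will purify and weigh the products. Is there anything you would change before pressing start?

Each mass you record comes from a Birum-Oleksyszyn condensation joining aldehyde, carbamate and phosphite, exactly as in a flask. That double-Boc aldehyde delivers 5% at best, and we don't know why. So load 5-azidopentanal, and expect around 60–70%. Give the diphenyl vial copper(II) triflate in dichloromethane, and the other boron trifluoride etherate in acetonitrile, for 16 hours. Small azides can explode, so keep quantities low, use a shield and never distil them. Afterwards, uncover the amine using resin-bound triphenylphosphine in THF with water. Change the aldehyde, then press start.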